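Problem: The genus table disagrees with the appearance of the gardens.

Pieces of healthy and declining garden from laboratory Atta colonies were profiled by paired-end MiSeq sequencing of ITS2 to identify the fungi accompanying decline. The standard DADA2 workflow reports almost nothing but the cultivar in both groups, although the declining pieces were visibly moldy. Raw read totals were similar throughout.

Likely cause: Base quality can plunge mid-read in specific genera. Filtering and merging then eliminate their reads, however plentiful, leaving the cultivar overrepresented. Look for low merged-to-raw ratios in the moldy pieces.

Fix: Return to the primer-free, unfiltered reads and process every sample with paired-end Trimmomatic, using SLIDINGWINDOW:5:20. Rerun DADA2 on the surviving pairs with truncLen=0, relearning the errors. Merely increasing maxEE retains the tails that prevent merging.

Check: The range of affected fungi is unknown, so compare recovered genera with cultures. Ease the trimming if long amplicons are lost.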